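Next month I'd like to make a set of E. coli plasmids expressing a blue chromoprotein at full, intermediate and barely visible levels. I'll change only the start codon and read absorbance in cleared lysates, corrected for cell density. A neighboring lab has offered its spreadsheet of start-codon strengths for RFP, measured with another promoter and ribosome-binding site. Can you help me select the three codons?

The customary route is to copy three entries from the spreadsheet, and its weakness is that those strengths may change on your gene. ACT, for instance, outperforms TTG and GTG in plasmid-borne RFP in DH5α, but gives nothing detectable in a differently built GFP construct. Even canonical starts can shift roughly tenfold against ATG when both gene and upstream parts change, as yours will.

Start with a short calibration. Note any in-frame ATG, GTG or TTG within some ten codons of the chromoprotein start, in either direction. Install ATG, TTG, GTG, CAA and TAA, sequence three clones of each, and read their lysates from the same growth phase. Distinct blue from TAA or CAA suggests that translation may begin at a second site.

Should the ATG-normalized readings track the spreadsheet closely enough, draw candidates from it and measure the finalists. Should they diverge or leave a shade missing, build an NNN start library by Golden Gate. Pick colonies from dark to pale, compare their absorbance with the ATG parent's, and keep those that hit your targets, however unusual their codons.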